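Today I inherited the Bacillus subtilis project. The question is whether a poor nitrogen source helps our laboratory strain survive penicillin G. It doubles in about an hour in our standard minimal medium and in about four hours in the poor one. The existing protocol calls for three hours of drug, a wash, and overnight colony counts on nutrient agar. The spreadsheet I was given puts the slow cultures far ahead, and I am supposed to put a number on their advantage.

I should count survivors by most probable number (MPN) in each culture's own drug-free minimal medium, with plates alongside. Penicillin can leave wall-damaged cells that recover in familiar liquid but die on rich agar. If mainly the fast cultures suffer that loss, it will not cancel in my ratio, and I will mistake it for protection. With ampicillin-treated E. coli, fast cultures can be undercounted by tens of times while slow ones are barely affected. The evidence is narrow and the mechanism unproven, so I must check Bacillus myself and cannot borrow a correction factor.

1. I will wash out the penicillin and resuspend each sample to its original volume in the medium it was treated in.
2. I will run at least three tenfold series in that medium, passing 50 µL into 450 µL, far enough that the last wells stay sterile.
3. I will incubate at the growth temperature, limiting evaporation, until no new wells turn cloudy. Lag plus about 28 doublings means roughly five days for the slow medium.
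4. I will read an MPN table or solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. At dilution i, pᵢ of nᵢ wells grow, and each retains vᵢ mL of original sample.
5. I will divide by a pretreatment MPN to get survival.
6. I will plate the same suspensions and calculate the MPN-to-colony ratio separately for each medium. It should start near one, and a rise after treatment reveals missed survivors. If the ratios differ between media, I will calculate protection from MPN. Wherever the counts agree, I can keep using plates.

Three wells per dilution leave about fivefold uncertainty either way, so a modest advantage will need more wells and independent cultures. I would also like to image regrowth after washout. Until then, the spreadsheet shows only colony-forming recovery on nutrient agar, and the difference in killing may be much smaller.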